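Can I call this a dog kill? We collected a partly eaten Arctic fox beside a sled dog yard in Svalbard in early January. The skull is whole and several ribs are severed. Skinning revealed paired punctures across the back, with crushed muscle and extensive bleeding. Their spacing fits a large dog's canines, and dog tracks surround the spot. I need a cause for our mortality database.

Yes, record it as a dog kill. Where eagles hunt, an eaten fox needs extra care: the talon wounds may be gone, feathers in its mouth may be the only trace of the attack, and a whole skull with severed ribs can fit an eagle. But Svalbard has no resident eagles, and your fox died in the polar night, so the ordinary reading holds. The bleeding shows that it was bitten alive, and the paired punctures, crushing, spacing and tracks identify a dog. Photograph the wounds with a scale and file your measurements with the entry.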